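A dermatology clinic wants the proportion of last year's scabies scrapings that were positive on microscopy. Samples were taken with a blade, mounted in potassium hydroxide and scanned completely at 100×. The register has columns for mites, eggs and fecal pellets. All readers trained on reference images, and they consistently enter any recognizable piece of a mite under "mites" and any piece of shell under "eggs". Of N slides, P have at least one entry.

Scraping can sever mites, and hatching splits eggs, so some slides carry only pieces. Let F be the number of such slides left unrecorded. Full positivity is then (P + F)/N, and the register falls short by F/N. That gap matters when readers accept only whole mites, whole eggs and pellets.

These readers already enter pieces under mites or eggs. Those slides are therefore inside P, and F is effectively zero. Report P/N as planned, with no adjustment or rereading. As always, a negative scraping does not exclude scabies.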